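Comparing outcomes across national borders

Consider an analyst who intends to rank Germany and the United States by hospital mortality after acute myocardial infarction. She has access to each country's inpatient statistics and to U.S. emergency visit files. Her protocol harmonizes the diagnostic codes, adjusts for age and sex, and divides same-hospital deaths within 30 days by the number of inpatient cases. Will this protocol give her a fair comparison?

Add U.S. emergency department deaths to both the numerator and the denominator before ranking the countries. The protocol is unfair without them. Roughly an eighth of U.S. hospital infarction deaths occur before admission and never enter the inpatient statistics, while German statistics include such deaths. Harmonized codes cannot recover absent patients.

With D inpatient deaths among N cases, the amended U.S. rate is (D + E)/(N + E). Here E counts patients who died in the emergency department, unadmitted, with infarction as the first-listed diagnosis. Emergency patients sent home or on to another hospital are not added. The method may overcorrect if E includes out-of-hospital arrests that Germany would classify differently.

An analyst limited to inpatient files can instead drop all same-day stays in both countries. This lowers the German-to-U.S. ratio similarly, but sacrifices more than a quarter of infarction deaths where recording is complete.

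Most of the gap survives either correction, although much shorter U.S. stays and possible differences in severity prevent reading it as a measure of care. She should amend the protocol and report the original and corrected ratios together.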